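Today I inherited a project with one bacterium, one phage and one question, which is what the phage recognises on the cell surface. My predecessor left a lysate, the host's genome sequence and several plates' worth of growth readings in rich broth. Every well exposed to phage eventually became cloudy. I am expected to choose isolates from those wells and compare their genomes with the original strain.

Growth after phage exposure points to resistance only when sensitive cells die. Whether they die can depend on the medium, because it changes how much receptor they expose. Growing PAO1 cells in LB, for example, carry roughly a tenth of the Psl they carry in acetate minimal medium, and largely escape the LUZ24-like phages that bind it.

So I will retest the cloudy wells first. Resistant survivors suggest that the inoculum was too large. Sensitive ones suggest that the conditions were wrong.

In the second case, I will record 24-hour curves in rich and minimal media, using 10⁵ CFU/mL with and without an equal number of phage. I will divide infected area by control area and take a medium with a low value and visible clearing. Precultures, selection, three rounds of streaking and adsorption tests must all stay in it, or the parent could look resistant too.

The Psl link is only correlational, and other labs' findings are mixed. If my comparison shows that rich broth clears well, I will keep it.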